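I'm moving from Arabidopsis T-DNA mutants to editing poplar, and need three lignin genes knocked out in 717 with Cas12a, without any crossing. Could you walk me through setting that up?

I'd put Cas12a and six guides, two per gene, on one T-DNA and screen primary transformants for knockouts of all six alleles. Unlike with Arabidopsis, you phenotype that generation, multiplied by cuttings. Allow roughly a year to 18 months to reach wood samples.

- Design against both 717 haplotypes on Phytozome, because tremula and alba polymorphisms can protect an allele. Check for xylem-expressed duplicates that could mask your knockouts. Choose 23 nt spacers with TTTV PAMs in early coding exons, at about 40 to 60% GC.

- Use a plant-optimised LbCas12a, ideally the temperature-tolerant D156R version, under an Arabidopsis ubiquitin promoter. Express the guides from a second strong Pol II promoter. I'd give each crRNA its own hammerhead and HDV ribozymes, since in rice this can yield more complete knockouts than a compact array. The advantage varies between labs and may not hold in poplar, so check editing in your first resistant calli. Sequence the whole plasmid.

- Cocultivate a few hundred leaf or stem explants from young in vitro plants with Agrobacterium GV3101 for two days. Take them through callus, shoot and rooting media with kanamycin or hygromycin, plus 200 to 300 mg/L timentin. Aim for 40 to 50 independent events over four to six months. Spells at 28 to 30 °C after cocultivation help Cas12a cut.

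- Sequence amplicons that include a haplotype SNP, so you can distinguish identical edits from an allele that failed to amplify. Keep at least three events with frameshifts throughout. Persistent wild-type reads or more than two alleles suggest a chimera, so genotype again after propagation.

- Grow five to ten copies per event, randomised with empty-vector controls, for three to four months before measuring lignin content and composition.

If you only get partial knockouts, regenerate again from leaves of the best event, which allows more editing and resolves chimeras. If one gene never edits, retransform with new guides and another marker. Cas9 is well proven in 717 and is the better choice where shared TTTV sites are scarce.

Start bulking sterile stock plants now, and keep every useful line in vitro, including doubles, because severe lignin mutants can struggle in soil.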